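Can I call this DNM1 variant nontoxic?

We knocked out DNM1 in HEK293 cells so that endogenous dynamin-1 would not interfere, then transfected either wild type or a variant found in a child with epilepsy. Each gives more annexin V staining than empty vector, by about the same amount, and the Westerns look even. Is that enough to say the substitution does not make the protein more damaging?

Not yet. Your knockout leaves dynamin-2, a paralog that could make added wild type toxic and so disguise a worse variant. If it is abundant, transfect vector, wild type and variant after either control or DNM2 siRNA, keeping knockdown mild enough for vector cells to stay healthy. Normalize each arm to its own vector control and test whether the gap between the constructs changes. If wild type becomes harmless while the variant still kills, that supports a toxic gain of function. Evidence for such masking is thin, so treat it as a hypothesis.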